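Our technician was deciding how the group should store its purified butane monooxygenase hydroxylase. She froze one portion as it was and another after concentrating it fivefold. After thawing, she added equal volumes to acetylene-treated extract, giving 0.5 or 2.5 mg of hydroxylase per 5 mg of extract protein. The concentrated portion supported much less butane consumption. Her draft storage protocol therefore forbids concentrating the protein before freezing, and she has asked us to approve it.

Approval should wait, because dose changed along with storage. The extract provides limited partner proteins, and surplus hydroxylase can cut total activity, probably by leaving fewer complete complexes. Half her larger dose could already mask an undamaged sample.

She should dilute both portions to equal concentrations and start at 0.1 mg per mg of extract protein, here 0.5 mg. That figure is tentative for this enzyme, so she should include 0, 0.125, 0.25 and 1 mg. If rate rises with dose equally steeply for both portions at the low end, the ban is unnecessary.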